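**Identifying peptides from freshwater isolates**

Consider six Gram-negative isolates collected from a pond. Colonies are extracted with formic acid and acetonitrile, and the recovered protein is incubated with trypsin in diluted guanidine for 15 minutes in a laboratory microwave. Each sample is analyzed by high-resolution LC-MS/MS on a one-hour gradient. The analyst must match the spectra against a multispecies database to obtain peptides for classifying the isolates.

Allow five missed cleavages initially, with mass, length and charge limits accommodating peptides of about 6,000 Da. Rapid digestion can leave mostly long, partially cleaved products, so this often more than doubles identifications. The customary limit of two excludes many such products and thereby conceals them. Judge digestion instead from all fragmented precursors, using M = z × (m/z − 1.0073); thorough digests lie largely under 3,000 Da. Because the evidence is limited, test limits from two upward at a constant 1% false discovery rate, and select the first that nears the plateau.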